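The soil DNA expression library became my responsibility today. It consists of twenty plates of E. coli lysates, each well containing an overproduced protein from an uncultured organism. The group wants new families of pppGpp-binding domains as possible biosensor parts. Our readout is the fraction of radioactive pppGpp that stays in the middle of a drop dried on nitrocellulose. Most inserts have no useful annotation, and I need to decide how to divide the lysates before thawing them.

I should screen all twenty plates both with and without 100 µM unlabeled GTP, and reserve material for that before any repeats.

My first instinct was to find binders and then ask which ones ignore GTP. But a useful domain might never reach that shortlist. Host GTP-binding proteins hold some probe, and inserts encoding similar proteins can inflate the plate's standard deviation. At a shared site, competitor multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP), so those signals should fade while selective ones remain.

I will subtract the plate mean from each bound fraction and divide by the plate standard deviation, treating the conditions separately and omitting controls. A score over 2.5 in either earns purification and a binding curve. The plain pass preserves families that bind both nucleotides. Raw fractions will tell me whether a score rose merely because the spread shrank.

Nobody can promise how many domains this adds, and the dose is not optimized. I will pilot empty vector, a GTPase and a known selective binder, adjusting GTP until the first two drop and the third stays clear.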